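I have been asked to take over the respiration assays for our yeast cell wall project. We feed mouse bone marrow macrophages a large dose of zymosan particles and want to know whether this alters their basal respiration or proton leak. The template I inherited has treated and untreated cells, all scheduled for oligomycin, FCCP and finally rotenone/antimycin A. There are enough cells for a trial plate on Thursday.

Both answers depend on subtracting the last reading, so I need to know whether I can trust it. In macrophages loaded with mycobacteria, FCCP and then the inhibitors can lift that reading, even past baseline, making basal respiration and leak falsely low or negative. An oxidative burst is suspected. Zymosan also provokes a burst, but the evidence is thin and I cannot assume it carries over.

On Thursday I will divide both treated and untreated cells into two sets of at least six wells. One follows the template, and the other gets vehicle at the FCCP step. Their normalized traces should overlap until then.

If they also finish together, I can keep the template. If the FCCP wells finish higher, I will average the post-inhibitor minima of the vehicle wells, separately for each treatment. Basal respiration will be the last baseline rate minus that average, and leak will be the oligomycin minimum minus that average.

Getting positive numbers from the template would not settle this, because a smaller rise would still mimic suppression by zymosan.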